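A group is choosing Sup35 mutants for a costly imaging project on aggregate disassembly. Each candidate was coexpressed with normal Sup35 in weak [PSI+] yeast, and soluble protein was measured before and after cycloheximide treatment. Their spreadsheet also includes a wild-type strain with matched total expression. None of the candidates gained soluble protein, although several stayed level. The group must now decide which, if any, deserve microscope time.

Question 1: Should they cancel the imaging?

Answer: Not yet. Aggregates keep capturing monomer without translation, so a weak variant's soluble pool normally falls. Staying level may reflect extra release.

Question 2: How should they draw up a shortlist?

Answer: They should calculate R = soluble after / soluble before and keep candidates whose R significantly exceeds the wild-type value, even when it is below 1.

Question 3: What must precede booking the microscope?

Answer: Inhibiting Hsp104 with 3 mM guanidine hydrochloride must significantly lower the candidate's R, restoring the decline. Otherwise, they might image a mutant that merely incorporates poorly.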